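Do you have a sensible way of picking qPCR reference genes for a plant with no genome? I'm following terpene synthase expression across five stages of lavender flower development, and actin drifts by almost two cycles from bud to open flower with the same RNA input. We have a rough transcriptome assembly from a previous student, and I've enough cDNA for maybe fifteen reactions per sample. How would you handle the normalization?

I'd screen a few candidates from your assembly and normalize to the geometric mean of the best two or three. Actin's drift could be biological, but it could also reflect RNA quality or inhibitors changing with stage.

1. Search the assembly with Arabidopsis PP2A subunit A3, SAND, TIP41, UBC9, EF1 alpha and the clathrin adaptor subunit proteins using tBLASTn. Confirm hits by reciprocal search, and design 80 to 150 bp amplicons.

2. Test primers on pooled cDNA, looking for one melt peak and 90 to 110% efficiency. Try a fivefold dilution too, as it may stretch your supply considerably.

3. Run the best four once on every sample, with at least three biological replicates per stage. Rank them with NormFinder, grouped by stage, and geNorm, aiming for M below 0.5.

4. Keep those data and repeat the best two. That uses six reactions per sample, leaving about one for the pool and eight for four terpene synthases in duplicate. Keep each gene's samples on one plate.

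If every candidate drifts alongside actin, check RNA integrity and compare dilution series from buds and open flowers for inhibition. If both look fine and nothing is stable, normalize to fluorometrically measured RNA input and treat small expression changes cautiously.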